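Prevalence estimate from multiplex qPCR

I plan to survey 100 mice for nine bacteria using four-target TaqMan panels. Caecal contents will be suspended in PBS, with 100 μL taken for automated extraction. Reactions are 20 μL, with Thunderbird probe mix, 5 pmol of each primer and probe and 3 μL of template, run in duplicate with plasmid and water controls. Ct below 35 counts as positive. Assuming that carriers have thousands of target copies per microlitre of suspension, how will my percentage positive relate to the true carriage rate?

The main question is how much signal you can afford to lose. At a few thousand copies per microlitre, 100 μL contains a few hundred thousand copies. Assuming elution in about 100 μL and 30–50% recovery, each reaction receives a few thousand, giving a Ct of roughly 26–29. Ct 35 typically corresponds to some tens of copies, so you have about a hundredfold margin.

Could PBS or extraction carryover use up that margin? The PBS is mixed into concentrated lysis and binding buffer, then washed away, so little salt or phosphate reaches the PCR. Even 1% residual ethanol in the eluate becomes just 0.15% in the reaction, well below the percent levels that usually matter. Caecal bile salts and polysaccharides are more plausible inhibitors, but after purification they might cost a cycle or two, whereas hiding a carrier would take six or more.

The other concern is that an abundant organism could exhaust shared reagents before a scarcer one appears. Each target has its own primers and probe at 250 nM, and 5 pmol of primer limits its product to about 5 pmol. For a 100 bp amplicon, that consumes roughly 1 nmol of nucleotides, against about 16 nmol in a typical mix. Even three targets reaching plateau would leave most of the supply. Accumulated product can also occupy polymerase and flatten a later curve, but with these modest primer concentrations and thousands of starting copies, a delay is much likelier than a missed call.

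Your percentage positive should therefore closely match the true carriage rate for each bacterium in the sampled mice, given specific assays and clean water controls. I would expect no appreciable underestimate at the loads you assume. As an estimate for the wider population, 100 independently sampled mice give a 95% margin of about ten percentage points near 50% prevalence, and about six near 10%.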